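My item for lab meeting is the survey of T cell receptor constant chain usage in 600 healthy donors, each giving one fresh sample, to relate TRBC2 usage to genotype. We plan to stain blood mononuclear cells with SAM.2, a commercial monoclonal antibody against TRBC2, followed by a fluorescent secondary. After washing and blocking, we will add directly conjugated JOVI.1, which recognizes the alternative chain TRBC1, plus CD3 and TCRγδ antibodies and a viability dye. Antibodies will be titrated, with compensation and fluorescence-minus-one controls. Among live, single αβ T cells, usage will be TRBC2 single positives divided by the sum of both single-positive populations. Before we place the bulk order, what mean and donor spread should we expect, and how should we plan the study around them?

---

From general knowledge of these chains, about 40% of αβ T cells use TRBC1, so I would start with a TRBC2 mean near 60% and a donor standard deviation of perhaps seven points. With 600 donors, that gives good power for a candidate variant explaining about 2% of the variance. But that forecast assumes SAM.2 sees everyone's TRBC2 equally well, and genotype is the very thing we are varying.

How could that fail? The two chains differ at very few exposed residues, so a discriminating antibody has little choice of epitope. JOVI.1 depends on a swapped pair near the start of the constant domain, and I recall that TRBC2 has a common lysine/glutamate polymorphism close by. I don't know that it affects SAM.2, but a neighboring charge reversal easily could.

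Suppose it abolishes binding. Each T cell generally expresses one β chain, so a heterozygote with true usage of 60% would lose half of those cells into the double-negative gate. Our formula discards them and returns 30 over 70, or 43%. A homozygote would read near zero. We would get three clusters, a lower mean and a spectacular association at the receptor locus, just where we would believe it. Titration on one good responder and fluorescence-minus-one controls would all look fine.

I am less worried about the secondary capturing JOVI.1, since we wash and block, and failure would show as double positives during setup. Allele blindness is only a risk, but it is plausible enough that I wouldn't trust this assay to return the biological distribution.

So let's hold the bulk order and stain about 30 donors typed for TRBC2 coding variants, including both homozygous classes, with a parallel tube omitting SAM.2 and its secondary. In each genotype, the SAM.2-positive fraction should match the JOVI.1-negative fraction of all αβ cells. If it does, we order and plan around 60% with a seven-point spread. If the shortfall tracks allele dose, we run the survey on the JOVI.1-negative fraction instead.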